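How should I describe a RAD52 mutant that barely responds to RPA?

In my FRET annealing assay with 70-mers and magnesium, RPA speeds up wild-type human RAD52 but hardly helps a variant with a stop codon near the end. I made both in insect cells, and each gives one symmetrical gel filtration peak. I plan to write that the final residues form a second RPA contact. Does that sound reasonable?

Accepted answer: Your stop codon might just produce more closed rings. Unlike open RAD52 rings, these can be unresponsive to RPA and grip ssDNA less tightly, and both forms can share one gel filtration peak.

Experience is mixed across groups, so find out what your batches contain. Use high-resolution cation exchange at pH 7.0 with a 0.2–0.6 M NaCl gradient, and assign the peaks from EM class averages. If both proteins yield open rings, retest those at equal concentrations, with and without RPA. Restored stimulation points to ring opening. A lasting defect warrants testing RPA binding directly.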